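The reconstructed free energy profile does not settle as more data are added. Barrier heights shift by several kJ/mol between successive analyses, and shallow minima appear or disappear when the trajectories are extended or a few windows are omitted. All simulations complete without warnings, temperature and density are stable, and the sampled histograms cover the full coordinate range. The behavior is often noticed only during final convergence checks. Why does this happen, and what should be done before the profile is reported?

The likeliest cause is a slow motion outside the biased coordinate, such as a side-chain rotation or hydration change, that leaves windows trapped in different states. Full histogram coverage and stable temperature cannot reveal this. Start by plotting each window's mean force in consecutive time blocks, then match what you see to a cause.

- Jumps, or persistent disagreement between neighbors, suggest hidden states. Inspect those trajectories, rerun from different starting structures, and add replica exchange or bias the slow motion.
- Steady early drift suggests memory of the initial pulling. Discard more equilibration and extend those windows.
- Stable means with sensitivity to omitted windows suggest weak overlap. Add intermediate windows wherever neighbor overlap falls below roughly 10 percent.
- Minima that change with bin width or smoothing suggest fitted noise. Use errors that account for autocorrelation, and compare with a second estimator. If you use a Gaussian process and its learned length scale falls well below the window spacing, refit with separate inferred noise variances for histogram values and mean forces, since sampling errors alone leave no room for model mismatch.

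Before reporting, obtain about three independently started sets, ideally seeded from both ends of the coordinate. These, and the two halves of the production data, should agree within the precision your conclusion needs, often 1 to 2 kJ/mol. Take error bars from the independent sets, since bootstrapping cannot detect unvisited states, and interpret only minima that recur. If agreement remains out of reach, report the barrier as a range and identify the unconverged region.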